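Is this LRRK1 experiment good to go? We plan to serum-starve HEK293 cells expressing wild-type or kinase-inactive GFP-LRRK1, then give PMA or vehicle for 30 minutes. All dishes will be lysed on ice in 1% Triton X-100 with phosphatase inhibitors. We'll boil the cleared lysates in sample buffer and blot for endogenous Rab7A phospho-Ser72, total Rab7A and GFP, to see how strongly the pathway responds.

Whenever an activity measurement involves detergent, ask whether the enzyme has to function afterwards, because extraction can leave a protein abundant but impaired. LRRK1 immunoprecipitated from 1% Triton is recovered normally yet phosphorylates added substrate poorly, which is why bead assays call for 0.3% CHAPS or 1% digitonin.

That underestimate requires a reaction performed after lysis, and you have none. Your Rab7A is phosphorylated inside living cells, before the kinase meets any detergent.

Triton suits this readout, and switching to either milder detergent would cost you about half of the extracted Rab7A. Run it as written, load equal protein, and compare phospho-Ser72 over total Rab7A between PMA and vehicle.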